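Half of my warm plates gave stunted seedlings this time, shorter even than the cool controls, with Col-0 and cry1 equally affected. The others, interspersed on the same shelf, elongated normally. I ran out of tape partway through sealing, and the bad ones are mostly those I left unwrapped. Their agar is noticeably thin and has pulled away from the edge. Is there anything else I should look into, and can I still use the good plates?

The unwrapped plates almost certainly dried out. Warm cabinets speed evaporation, and shrinking agar concentrates salts and restricts water uptake, which would stunt both genotypes. Normal growth on the plates between them argues against a cabinet fault.

You can use the good plates, provided their agar is still full thickness and the cool controls were sealed the same way. Exclude whole plates by sealing and agar condition, regardless of seedling length, and record why. If that leaves only one or two per treatment, add another repeat.

Before the next run:

1. Inspect any stunted plates that were wrapped. Shrunken agar suggests loose tape or a thin pour. If their agar looks normal, check whether they came from a different batch of medium.
2. Pour a consistent depth, about 25 ml per 9 cm round plate or 50 ml per 12 cm square one.
3. Seal every plate identically with micropore tape. Parafilm holds water better but restricts gas exchange, so don't mix the two in one experiment.
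4. Keep plates out of the direct fan draught, and add a tray of water if wrapped ones still shrink.

To confirm the fix, weigh a few plates at the start and end. Well-sealed ones should lose only a small fraction of their agar weight.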